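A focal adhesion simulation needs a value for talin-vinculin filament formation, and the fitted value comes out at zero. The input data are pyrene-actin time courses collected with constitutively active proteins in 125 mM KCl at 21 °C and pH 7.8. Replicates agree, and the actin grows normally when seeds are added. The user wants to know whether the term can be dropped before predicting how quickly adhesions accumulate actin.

Remeasure with the reaction set jointly to 37 °C, pH 7.0 and 100 mM KCl before deleting the term. Added salt weakens binding, and without the help that warmth and lower pH give assembly, real nucleation can read as zero. Refit against actin alone in the new buffer. Verify the complex in parallel at 25 mM KCl, pH 7.8 and 20 °C, because seeds test only the actin. Activity beyond 100 mM is unestablished and profilin greatly reduces it, so measure both effects before using the value for cells.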